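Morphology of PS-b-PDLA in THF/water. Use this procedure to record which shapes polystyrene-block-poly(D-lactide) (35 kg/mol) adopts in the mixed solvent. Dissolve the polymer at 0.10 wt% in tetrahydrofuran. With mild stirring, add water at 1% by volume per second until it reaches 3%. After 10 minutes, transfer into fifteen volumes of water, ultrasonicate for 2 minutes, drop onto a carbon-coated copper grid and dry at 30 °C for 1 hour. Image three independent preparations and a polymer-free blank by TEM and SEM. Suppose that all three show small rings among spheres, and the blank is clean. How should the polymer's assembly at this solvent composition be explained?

Before explaining the rings, I need to work out when they formed. Three preparations and a clean blank tell me that they are reproducible and come from the polymer, but every sample went through the same quench, sonication and drying.

Is anything assembled at 3% water? THF is a good solvent for polystyrene, and blocks of this size usually need very roughly 10% water or more to aggregate. Polylactide should also tolerate a few percent. PDLA crystallisation could drive assembly, but ten minutes at about 1 mg/ml in 97% THF gives it little opportunity. I therefore expect mostly dissolved chains.

That changes what the quench does. Excess water can preserve existing aggregates by extracting THF and making the polystyrene glassy. With dissolved chains, jumping from 3% to about 94% water is a nanoprecipitation, which creates particles. Both blocks are insoluble in water, so they will collapse into THF-swollen droplets that harden as the solvent leaves. This could account for the whole population, with some particles becoming dimpled, hollow or ring-shaped.

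Could sonication or drying contribute too? About 6% THF remains, so some reshaping is possible while the particles are soft. However, 30 °C is below the glass transitions of both dry blocks, which makes the quench my main suspect. Agreement between TEM and SEM only confirms the final dried shape.

I would report the rings and spheres as most likely formed during quenching and sample preparation, and would not propose a ring-forming mechanism at 3% water, where the polymer is probably unassembled. To check, I would compare light scattering from the unquenched mixture with that in pure THF. Similar intensity and diameters of roughly 10 nm would indicate free chains. I would also quench a solution with no water added beforehand, since finding the same rings would show that the 3% stage is unnecessary.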